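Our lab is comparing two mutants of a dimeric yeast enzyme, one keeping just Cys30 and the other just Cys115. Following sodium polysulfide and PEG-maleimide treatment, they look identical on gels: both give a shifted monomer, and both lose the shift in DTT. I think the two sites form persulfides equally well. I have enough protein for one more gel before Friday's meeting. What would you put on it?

Use it to see each polysulfide-treated mutant without PEG-maleimide. One could be all covalent dimer and the other all monomer, yet they would match if labeling severed the dimer's sulfur bridge. So far, you have evidence only that both incorporate sulfur.

Give each mutant three unboiled, non-reducing lanes: unlabeled, labeled, and labeled plus DTT. In the first, measure the dimer's share of total monomer and dimer signal. Treat dimer that disappears upon labeling as probably bridged, and reserve "persulfide or longer chain" for protein that was monomeric beforehand.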